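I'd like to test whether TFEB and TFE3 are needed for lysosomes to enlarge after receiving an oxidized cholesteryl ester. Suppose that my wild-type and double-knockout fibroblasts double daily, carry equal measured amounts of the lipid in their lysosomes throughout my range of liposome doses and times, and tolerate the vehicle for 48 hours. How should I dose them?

A knockout can break the supply line along with the response, since both may rely on common machinery, and the response then looks more dependent on the genes than it is. With this genotype, fed cells can accumulate less cargo, probably through weaker pinocytosis. It isn't seen everywhere, which is why each pair of lines needs checking.

That error requires unequal internal loads, and on your premise the measured loads agree. A difference in enlargement therefore couldn't come from short delivery.

Give both lines the same concentration, within that range, for the same time. Use one liposome preparation, and compare each line's change in lysosomal area against its matched vehicle.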